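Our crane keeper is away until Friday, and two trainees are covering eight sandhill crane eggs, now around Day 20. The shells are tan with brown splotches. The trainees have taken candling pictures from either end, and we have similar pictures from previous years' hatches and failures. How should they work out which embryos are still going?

Ask them to inspect where the bright air pocket meets the dark contents at the blunt end. A clean edge means probably alive, and a smudged edge means probably dead or infertile. Retake unclear pictures. Don't make veins a requirement, because splotched shells can hide them in perfectly healthy eggs. This sign is not well tested across species, so confirm that your past hatchers showed it by Day 20, and quiz the trainees on old pictures with outcomes hidden. Keep every egg incubating until your keeper can candle it.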